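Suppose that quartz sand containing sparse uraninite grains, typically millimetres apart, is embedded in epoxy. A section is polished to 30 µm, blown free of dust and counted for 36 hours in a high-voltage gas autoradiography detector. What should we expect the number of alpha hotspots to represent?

Neighbouring grains might be feared to blur into one spot, but millimetre spacing is easily resolved.

A subtler concern is that objects are being named from their appearance, which lets anything similar into the total. In gas detectors, dust and surface air pockets make false hotspots, probably by accumulating charge and discharging. In sections thicker than about 100 µm, pockets can inflate the count, and neither spectra nor moving the sample reliably exposes them. Their timing does: pockets tend to climb for hours and level off, dust tends to fade, and grains hold steady.

This section, however, is 30 µm thick, well within the range where pockets give almost no spots, and loose dust has been blown off. Count the hotspots as planned, omitting any that fade like residual dust or electronic discharges, and expect them to represent uraninite grains in roughly the top 20 µm, from which alphas can escape.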